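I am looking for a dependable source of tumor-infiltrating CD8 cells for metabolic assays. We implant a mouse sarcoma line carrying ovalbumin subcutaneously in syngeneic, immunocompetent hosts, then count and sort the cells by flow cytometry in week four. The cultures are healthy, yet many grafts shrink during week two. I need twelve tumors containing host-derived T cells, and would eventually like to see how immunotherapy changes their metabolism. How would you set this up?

Give one dose of CD8-depleting antibody at implantation. Early CD8 attack is the likely cause of your losses, and it can defeat a bigger inoculum too. Removing it temporarily can allow every graft to grow. You should still have cells to sort, because by about three weeks the host's CD8 cells rebound, enter the tumor in large numbers and display exhaustion markers. Continued antigen supply probably explains this.

1. Pilot a validated depleting clone, such as 2.43, against an isotype control. Compare take, growth and infiltration, since the approach rests on one pancreatic model and your sarcoma may differ.
2. On day 0, implant 2.5–5 million cells subcutaneously and inject 200 µg of antibody intraperitoneally. Allow 2.4 mg plus excess for twelve mice. Dose all groups alike, apart from undepleted controls, and never redose.
3. Verify depletion in blood within a few days, then monitor recovery weekly. Use a detection antibody that can bind in the presence of the depleting clone.
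4. Collect tumors or start therapy at about three weeks. If CD8 cells remain low, wait as far as humane endpoints permit.
5. Stain for CD8, an ovalbumin peptide multimer, PD-1, CD39, LAG-3, TIGIT, CD44 and CD62L. Most CD8 cells should be CD44-positive and CD62L-negative. Add Ki67, CD4 and Foxp3 on a separate aliquot for fixation.
6. Record the fraction of mice with tumors, CD8 cells per gram and interferon gamma after peptide stimulation. Markers alone do not demonstrate dysfunction.
7. For the immunotherapy work, give undepleted mice the same regimen, compare responses, and stain tumor-specific CD8 cells in both groups for CD103.

Recovered cells may differ in repertoire or residency. Even transient interference at implantation can stop radiation plus anti-CTLA4 from curing tumors later. That combination has not been tested starting three weeks after anti-CD8, so step 7 is your check. Avoid depletion if your question shifts to initial priming or spontaneous rejection.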